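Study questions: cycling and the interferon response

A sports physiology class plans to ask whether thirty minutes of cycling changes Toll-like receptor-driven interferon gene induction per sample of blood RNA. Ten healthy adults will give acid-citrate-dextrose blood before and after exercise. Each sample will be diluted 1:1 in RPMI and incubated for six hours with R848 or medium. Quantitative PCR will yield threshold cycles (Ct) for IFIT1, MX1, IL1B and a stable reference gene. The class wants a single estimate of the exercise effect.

Most people would begin by calculating interferon gene induction over medium and comparing it before and after exercise. The questions below examine that choice.

Question 1. When would this approach mislead?

It misleads when the stimulus is assumed to induce interferon in blood because it does so in isolated mononuclear cells. The oligonucleotides CpG-C and ORN-8L induce interferon genes in those cells, yet in healthy adult acid-citrate-dextrose blood at six hours they induce mainly inflammatory genes, with no evident interferon signature. Comparing interferon scores would then mean comparing noise. The outcome differs from one laboratory to another, so anyone using an oligonucleotide in blood should first test three doses in blood and matched mononuclear cells from two or three donors, with medium and R848 controls.

Question 2. Does the class need that preliminary work?

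It does not, because its stimulus is R848. This small molecule activates Toll-like receptors 7 and 8 and induces an interferon signature in healthy blood under exactly these conditions. It also causes inflammation, so a rise in IL1B is expected and is no sign of trouble. R848 says nothing about receptor 9, but the class is not asking about that receptor. The usual approach is right.

Question 3. How should the effect be calculated?

First, subtract the reference gene's Ct from each target's Ct in every well, giving ΔCt. Second, subtract the R848 well's ΔCt from that of the medium well from the same draw. Assuming the product doubles each cycle, this is the log2 fold induction. Using each draw's own medium well matters because exercise could shift baseline expression.

Third, average the IFIT1 and MX1 values into an interferon score, keeping IL1B as a separate measure of inflammation. Fourth, subtract each volunteer's pre-exercise score from the post-exercise score. Finally, take the mean of the ten differences and its 95% confidence interval, and raise 2 to each value to express them as ratios.

The class should run the experiment as designed and report that ratio with its interval.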